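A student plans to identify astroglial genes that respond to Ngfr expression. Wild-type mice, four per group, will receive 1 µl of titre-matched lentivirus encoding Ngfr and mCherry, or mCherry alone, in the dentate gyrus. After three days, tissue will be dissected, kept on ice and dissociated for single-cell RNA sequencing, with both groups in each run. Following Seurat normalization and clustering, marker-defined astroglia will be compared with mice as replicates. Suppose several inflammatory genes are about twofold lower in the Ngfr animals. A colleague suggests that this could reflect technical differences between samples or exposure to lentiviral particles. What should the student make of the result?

I picture an astrocyte in the dentate gyrus as the needle arrives. It senses torn tissue, then viral particles and whatever accompanies them, and it switches on inflammatory genes. Over the next day or two, if transduced, it begins making the encoded proteins. On day three it is probably still reacting to the injection. But its counterpart in a control mouse has met the same needle, volume and titre, so that shared exposure cannot itself explain a difference.

Could the two preparations feel different to the cell? Matching titres does not exactly match particle numbers or contaminants. To explain this result, though, the control would have to be enough of an irritant to double these transcripts. If anything, the longer Ngfr construct would tend to package less efficiently and need more material for the same functional titre, pushing inflammation upwards. A dirtier control batch is possible, but nothing here points to one.

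Then my astrocyte is dissected out, chilled and stripped of its processes. On ice its transcription largely stops, preserving most of its existing RNA. During any warm digestion it may induce immediate early and some inflammatory genes. For that to produce a twofold difference, control cells would need consistently harsher handling across mice. Both groups share each run, normalization handles overall depth, and the comparison is between animals, so I think that unlikely. A look at Fos, Jun and heat shock transcripts in the existing data would reveal a marked imbalance.

I would therefore take the result as evidence that Ngfr expression lowers these inflammatory genes in astroglia relative to the control vector. The colleague's alternatives are reasonably covered by the design. The student should describe it as an effect in injected tissue at three days, which may include responses to transduced neighbours, and carry these genes forward as Ngfr-responsive candidates.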